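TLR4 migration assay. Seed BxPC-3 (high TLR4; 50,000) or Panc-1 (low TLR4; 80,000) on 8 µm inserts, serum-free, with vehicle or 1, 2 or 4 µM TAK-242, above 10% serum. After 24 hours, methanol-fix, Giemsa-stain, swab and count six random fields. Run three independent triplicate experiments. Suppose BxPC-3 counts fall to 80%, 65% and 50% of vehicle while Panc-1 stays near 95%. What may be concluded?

Normalising each line to its own vehicle cancels seeding number and baseline motility to a first approximation, but it does not cancel drug-induced cell loss. Panc-1 cannot fully control for that, because the lines may differ in sensitivity. To explain the result, however, 4 µM TAK-242 would have to remove or disable about half the BxPC-3 cells within a day. These concentrations are generally well tolerated, and although serum-free medium increases free drug, killing on that scale is unlikely. Slower proliferation is also insufficient: with a doubling time of roughly two days, even complete arrest would lower counts by only about 30%, and growth on a serum-free insert should be slower still. A matched serum-free viability measurement would quantify any small contribution.

The comparison between lines cancels less. BxPC-3 and Panc-1 differ in KRAS status, epithelial character and much else besides TLR4, so an off-target effect need not be equal in both. That limits the attribution, although TAK-242 is a fairly selective inhibitor used here at conventional concentrations, and the pattern runs in the direction predicted by receptor abundance.

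The supported conclusion is that TAK-242 dose-dependently reduces serum-directed BxPC-3 migration, by about half at 4 µM, with little effect on Panc-1. This is consistent with TLR4 signalling contributing to migration in BxPC-3, and toxicity is an unlikely main explanation. Establishing that TLR4 accounts for the difference would take a knockdown or knockout, which should both reduce migration and blunt the drug's effect.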